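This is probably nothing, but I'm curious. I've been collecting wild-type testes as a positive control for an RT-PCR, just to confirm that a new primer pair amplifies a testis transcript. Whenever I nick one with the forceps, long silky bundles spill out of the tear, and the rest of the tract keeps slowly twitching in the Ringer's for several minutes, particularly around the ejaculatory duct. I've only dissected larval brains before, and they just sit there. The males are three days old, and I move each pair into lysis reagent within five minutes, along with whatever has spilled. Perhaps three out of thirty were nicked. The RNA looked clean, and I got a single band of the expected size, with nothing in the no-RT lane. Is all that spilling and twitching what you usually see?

Yes, both are completely normal. The silky bundles are cysts of elongated spermatids, each with 64 cells nearly 2 mm long in D. melanogaster. A three-day-old testis is packed with them, so they spill from even a small tear.

The twitching comes from the muscle around the tract, especially the ejaculatory duct, which keeps contracting on its own in Ringer's. Larval brains have no such muscle coat, which is why they just sit there.

Three nicked testes won't affect your control, particularly as you collected what spilled. With a single band of the right size and an empty no-RT lane, your primers are ready to use.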